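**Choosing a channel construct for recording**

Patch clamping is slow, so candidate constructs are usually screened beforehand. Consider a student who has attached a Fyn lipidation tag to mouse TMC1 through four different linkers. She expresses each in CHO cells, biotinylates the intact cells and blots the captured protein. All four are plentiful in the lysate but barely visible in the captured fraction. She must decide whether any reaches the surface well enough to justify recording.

These blots cannot decide the matter. Lysine-directed biotinylation largely misses mouse TMC1 even at the surface, probably because its extracellular lysines are inaccessible, although that explanation is untested. Trust the assay only when a known surface-localized version of the exact construct labels well above an ER-retained control. Failing that, image the candidates and both controls confocally with a plasma membrane marker. Score the fraction of above-threshold marker intensity lying in pixels where TMC1 also exceeds threshold. Act on large differences, and confirm them by blotting isolated plasma membranes against the retained control.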